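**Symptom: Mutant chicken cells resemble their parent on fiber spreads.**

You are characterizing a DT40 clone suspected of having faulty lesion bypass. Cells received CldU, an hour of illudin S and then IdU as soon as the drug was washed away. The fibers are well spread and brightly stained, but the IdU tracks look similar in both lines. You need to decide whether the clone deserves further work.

**Likely cause:** The second pulse may have come too soon. Illudin S requires cellular activation, and replication can go on deteriorating for hours after the drug is removed.

**Remedy:** Insert a drug-free wait before IdU. Pulse untreated cells with 25 µM CldU for 30 minutes, wash, and give 50 ng/ml illudin S for one hour. Wash and resuspend in unlabeled medium for about three hours. Finish with 250 µM IdU for 30 minutes, a cold PBS wash and harvest.

Do not cut the wait to bring the colors together. Score each color independently and report median IdU length over median CldU length.

**Checks:** This timing rests on limited work in human fibroblasts, and chicken cells may activate the drug differently. Try waits of zero, one and three hours with parental and PCNA-K164R cells, and keep the shortest that clearly separates them. Matching vehicle samples for every line should give ratios near one. Be wary of much longer waits, when forks may also collapse. Judge your clone only once the deficient control responds.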